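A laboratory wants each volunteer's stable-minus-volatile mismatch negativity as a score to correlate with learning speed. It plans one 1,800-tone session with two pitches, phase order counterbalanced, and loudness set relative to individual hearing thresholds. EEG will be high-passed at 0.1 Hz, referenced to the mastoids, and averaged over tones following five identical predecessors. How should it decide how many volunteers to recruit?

Model answer. Unequal audibility is the obvious worry, but adjusting loudness to each listener already addresses it.

More consequential is that the score is a difference of differences drawn from a small fraction of the data. Subtraction cancels the large shared signal while accumulating noise, and noisy scores pull correlations towards zero.

Each of the four averages here rests on about 50–60 trials that still contain drift. That demonstrates mismatch comfortably but measures its modulation poorly. Recruitment based on the robustness of the overall response would be too low, and a real link with learning could be dismissed.

The laboratory should therefore settle labelling before sample size. With light filtering, the phase comparison should require two identical predecessors, with five reserved for a sensitivity analysis. Pitch changes after at least two matching tones become deviants, and third tones of runs become standards. At an 85:15 ratio, this nearly doubles the trials and lowers measurement error by almost 30%. It helps detect the group effect, but does not guarantee reliable individual scores. The laboratory should pilot the two-tone score, estimate its split-half reliability, and recruit for the correlation expected at that reliability.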